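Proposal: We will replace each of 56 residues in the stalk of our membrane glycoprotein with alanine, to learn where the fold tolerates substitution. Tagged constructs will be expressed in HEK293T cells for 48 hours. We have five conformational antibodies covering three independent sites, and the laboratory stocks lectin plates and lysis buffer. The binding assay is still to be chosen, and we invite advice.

Review: The open choice determines the state in which the protein is examined, and a test of shape can give different verdicts on different preparations of one molecule. Your supplies point toward a lectin-capture ELISA of lysates, which can pass many mutants that look globally misfolded in cells. The evidence is narrow and the cause unknown, but you could end up calling a fragile stalk tolerant.

Binding retained in lysate cannot establish tolerance without confirmation on membrane-associated protein. If you start with ELISA, repeat the panel by flow cytometry of fixed, permeabilized cells, including the mutants that passed. Titrate both assays into the linear range, subtract mock, and set aside constructs whose tag signal is below about 40% of wild type. In each format, flag a mutant when all five antibodies fall below 50%. Reserve "tolerant" for positions that retain binding in both, and list the format-dependent ones separately.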